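Does a good control prove that everything survived a preparation? In mildly heated yeast, a protein can form visible foci yet fail to pellet with stress granules, although the standard markers pellet well. Its association probably breaks during lysis, since crosslinking beforehand restores its enrichment. In general, a sturdy component cannot vouch for a delicate one.

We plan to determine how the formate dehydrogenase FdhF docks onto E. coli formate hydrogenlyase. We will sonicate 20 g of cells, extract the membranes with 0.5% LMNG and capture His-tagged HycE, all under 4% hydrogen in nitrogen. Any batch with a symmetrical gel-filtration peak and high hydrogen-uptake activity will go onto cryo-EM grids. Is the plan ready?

Both acceptance tests report on the core, whereas the question concerns an attachment. Since isolation breaks the weakest associations first, a sample can pass such tests after losing its subject. Activity and peak shape are our granule markers, and FdhF is the protein that slips away. We would spend microscope time on particles without the interface.

The yeast remedy does not transfer directly, because here the known difference lies in the atmosphere. Under hydrogen, the enzyme stays active but keeps only traces of FdhF, perhaps because reducing a metal site in HycF weakens their attraction. Air retains some FdhF, although it damages the [NiFe] site and cuts hydrogen uptake roughly twentyfold.

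Revise the plan by growing the cells fermentatively, then working in air from lysis through grid preparation. Take the earlier of the two main gel-filtration species, which includes the membrane subunits. Pool fractions by co-elution of the 80 kDa FdhF band, confirmed by mass spectrometry, and expect partial occupancy.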